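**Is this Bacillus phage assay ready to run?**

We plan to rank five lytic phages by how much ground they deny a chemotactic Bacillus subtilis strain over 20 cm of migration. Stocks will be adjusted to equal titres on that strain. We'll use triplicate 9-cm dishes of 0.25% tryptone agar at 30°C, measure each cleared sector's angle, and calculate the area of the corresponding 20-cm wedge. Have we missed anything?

**Best answer**

People will ask about unequal doses, but you have matched the titres on the right host.

The weak step is treating an initial direction as permanent. Travellers that follow a cue they also deplete will change course when depletion stops nearby, and a short observation can finish before the bend becomes visible.

Each phage should leave unused attractant in its sector, which could lure the neighbouring Bacillus inward. Your calculated areas would then be too large, and the ranking could also be wrong if the sectors close at different distances. With E. coli, a straight, widening sector can close at around 15 cm, leaving only a slender infection moving with the front. For your species that is a suspicion, but one to settle before ranking anything.

Run each phage on a 24-cm plate, with bacteria near a corner and phage about 2 cm ahead. Prevent evaporation with mineral oil if your strain migrates normally under it, or otherwise use a humid chamber. Record for about 48 hours, extending this if needed to cover 20 cm, and trace the front by subtracting consecutive images. If the edges turn inward, drop the angle formula and rank the phages by directly measured area.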